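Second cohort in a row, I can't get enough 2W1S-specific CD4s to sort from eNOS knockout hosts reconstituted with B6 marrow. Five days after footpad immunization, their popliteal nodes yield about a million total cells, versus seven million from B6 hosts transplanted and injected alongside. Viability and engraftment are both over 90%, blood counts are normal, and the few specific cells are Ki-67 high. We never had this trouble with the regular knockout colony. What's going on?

My best bet is that irradiation has exposed a vascular or stromal weakness in the eNOS-deficient nodes, so they recruit or hold too few lymphocytes. Inflamed nodes swell mainly by trapping circulating cells, including your 2W1S precursors, and this can fail in chimeras even when intact knockouts respond well. Host endothelium stays knockout, and eNOS supports vasodilation, repair and remodeling, though the mechanism here is uncertain. Normal blood counts and high Ki-67 argue against failed engraftment or priming. Twice running, this is probably real, but it doesn't show that eNOS supports T cell proliferation.

Count the nondraining nodes first. If they're small too, suspect poor recovery from irradiation, whereas normal ones suggest failed trapping after immunization. Confirm by dividing immunized by unimmunized popliteal counts within each chimera group and untransplanted genotype. A ratio near one while controls swell indicates failed trapping. Then transfer about five million labeled B6 lymphocytes into both chimera groups and untransplanted controls after immunization, and count them in nodes and spleen at two hours. Poor node entry with normal splenic recovery points to high endothelial venules or their blood supply. Staining for PNAd, CD31, podoplanin and CCL21 will help separate vessel damage from stromal loss. Check splenic naive CD4 numbers too, since blood counts can hide slow T cell recovery.

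For the sort, immunize both sides where permitted, pool draining nodes with spleen, and magnetically enrich tetramer-bound cells around day seven, treating controls identically. If you need popliteal cells only, budget at least seven knockouts per control, though pooling won't make their priming conditions comparable. Shielding the legs or conditioning with busulfan would test the radiation explanation and might restore your yield, though you'd need to recheck chimerism. Conditional deletion would avoid transplantation altogether.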